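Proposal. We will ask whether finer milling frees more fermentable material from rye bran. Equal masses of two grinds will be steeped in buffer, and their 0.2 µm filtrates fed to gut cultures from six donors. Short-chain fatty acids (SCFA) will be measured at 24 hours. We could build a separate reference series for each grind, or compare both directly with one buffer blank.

Review. A comparison of grinds usually changes the amount of solid surface along with the food supply. Any material can have effects just by being present, and a blank lets these pass as specific. In gut cultures, even inert particles can modestly raise SCFA, finer ones more. Reports are mixed, so anyone incubating the bran itself should check with inert beads in sugar-containing medium.

That effect needs particles in the culture, however, and yours stay on the filter. Take the second option. Give each donor's culture equal volumes of the two filtrates and the buffer, compare within donors, and attribute a higher yield to what milling released into solution.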